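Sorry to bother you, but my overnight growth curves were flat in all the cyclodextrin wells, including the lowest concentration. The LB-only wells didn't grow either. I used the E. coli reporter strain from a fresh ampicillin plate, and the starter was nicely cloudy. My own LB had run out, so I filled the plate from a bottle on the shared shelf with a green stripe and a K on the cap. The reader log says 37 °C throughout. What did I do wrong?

Most likely the borrowed LB contained kanamycin, which is what a K on the cap usually means. An ampicillin-resistant reporter won't grow in it unless it also carries kanamycin resistance. That would explain why the LB-only wells failed too, and it means this run tells you nothing against the cyclodextrin. It's an easy mistake with a shared shelf.

Ask the bottle's owner or the media kitchen what the K and green stripe mean, as codes differ between labs. You can also inoculate a fresh starter 1:100 into 2 mL of the borrowed LB and 2 mL of known plain LB, then shake both at 37 °C for three to four hours.

- If only the plain LB turns cloudy, the bottle is the problem, and you just need new medium.
- If both grow, the cells may never have reached the wells, or the reader missed their growth. Look at the old plate if you still have it. Clear wells suggest a missed inoculation, while cloudy ones mean you should check the wavelength (600 nm), selected wells and blank subtraction.
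- If neither grows, start again from a new colony in clean glassware.

You needn't wait for that test to repeat the experiment. Use fresh LB with your usual ampicillin, typically 100 µg/mL, and dilute the starter to an OD600 of about 0.01 to 0.05 in 150 to 200 µL per well. Include cells without cyclodextrin, plus uninoculated blanks at each cyclodextrin concentration. Remake any cyclodextrin solutions or cell dilutions that you prepared in the borrowed LB, since they would carry the antibiotic into the new plate.

Before you go home, check that the control wells have started to rise. You should see that within two to three hours, which leaves time to rescue the run if they haven't.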